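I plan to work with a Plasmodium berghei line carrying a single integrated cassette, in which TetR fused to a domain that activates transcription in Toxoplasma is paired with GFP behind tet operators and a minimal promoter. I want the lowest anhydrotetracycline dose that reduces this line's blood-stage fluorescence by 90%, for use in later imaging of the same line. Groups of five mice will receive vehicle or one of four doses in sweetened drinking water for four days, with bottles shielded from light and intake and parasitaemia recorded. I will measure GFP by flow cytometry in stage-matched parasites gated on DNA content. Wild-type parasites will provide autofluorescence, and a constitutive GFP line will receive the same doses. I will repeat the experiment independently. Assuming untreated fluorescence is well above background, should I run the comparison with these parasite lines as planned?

A domain that activates transcription in Toxoplasma need not work well in Plasmodium, so bright parasites do not prove that the TetR fusion is driving GFP. The minimal promoter or sequences near the integration site could supply some of the expression, and that part might ignore anhydrotetracycline. A line lacking the activator would help explain this. However, I only want a dose that dims this particular line, for later use in the same line. Any unresponsive expression will appear as a plateau in the dose response, and if that plateau exceeds a tenth of the starting signal, I will correctly learn that my target is out of reach.

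A fall in fluorescence for the wrong reason would be more misleading. Tetracyclines can harm the parasite, and a shift towards young rings would lower GFP per cell without any regulation. Stage matching handles the shift, while parasitaemia and the identically dosed constitutive line should expose toxicity or a general loss of expression. That line would also reveal an appreciable optical effect of the drug. Because I gate on DNA content, parasites that go dark stay in the analysis, and the wild type supplies the background I must subtract to calculate a 90% reduction.

GFP is stable and can linger after transcription stops. Four days, though, covers about four blood-stage cycles in P. berghei, each dividing the existing protein among many daughters, so little should remain from before treatment. Poor delivery could also make a dose look ineffective, but the water is sweetened, the bottles are shielded and intake is recorded.

Four doses will locate the threshold only as finely as their spacing allows, and the answer will apply to this four-day regimen. That is sufficient for setting up imaging, and the independent repeat will show whether it holds. I cannot predict that any dose will reach 90%, but I trust this design to tell me. An additional line would cost mice without changing my choice, so I will run the comparison as planned.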